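Resazurin is meant to count living cells, which turn it fluorescent. Yet anti-androgen drugs can brighten hormone-deprived prostate cancer monolayers without adding any cells. Each cell apparently converts more dye, and an inhibitor passes for a growth stimulant.

Similarly, interferon from T cells reports how well other cells process antigen. Giving those cells rapamycin can lower it even when the antigen needs no processing, possibly through general suppression. Both drugs move the readout independently of its subject.

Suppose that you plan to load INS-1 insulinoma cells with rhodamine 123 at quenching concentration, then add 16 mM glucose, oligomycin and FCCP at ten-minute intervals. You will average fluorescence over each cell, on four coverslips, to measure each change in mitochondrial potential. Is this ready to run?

Here too, a drug acts on the machinery producing the signal, so it could counterfeit a response. Mitochondrial brightness, like dye conversion per cell or T-cell responsiveness, is assumed constant, leaving cytosolic dye to report potential. But oligomycin can dim these mitochondria, and cell averages then show a reproducible hyperpolarization that never happened. Amend the plan first.

1. Image at about 0.2 µm per pixel.
2. High-pass filter the images to isolate mitochondria, and make a maximum projection over time.
3. Draw nuclear regions that mitochondria never enter.
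4. Read potential there from unfiltered, background-subtracted images, dividing by baseline. Confirm that FCCP raises the signal.
5. Plot mitochondrial fluorescence separately. If it falls while the nucleus stays flat, do not report hyperpolarization.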